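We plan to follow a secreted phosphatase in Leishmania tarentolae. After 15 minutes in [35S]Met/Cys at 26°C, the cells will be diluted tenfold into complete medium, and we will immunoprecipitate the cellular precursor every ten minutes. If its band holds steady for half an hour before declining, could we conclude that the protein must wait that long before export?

That reading treats a suppressed process as an absent one, when whatever survives suppression can cancel the very change you seek. Plant cells with an inducible gene for making auxin can express enough without inducer to boost their growth, so using them as the zero hides the gene's benefit.

Your assumed zero is incorporation after dilution. If it continues, fresh precursor could replace exported precursor, and you would infer a waiting period that doesn't exist. In some procyclic trypanosome RNAi lines expressing the coat protein VSG, labeling runs on for up to 30 minutes after dilution. In your organism this is only a suspicion.

To settle it, chase with and without cycloheximide from the outset, trying 10–100 µg/mL and confirming that it stops incorporation. Recover the protein from cells and medium at 0, 5, 10, 20 and 30 minutes. A real wait should leave the total constant, with little early release. If the total climbs without drug, include the lowest effective dose at the start of every chase.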